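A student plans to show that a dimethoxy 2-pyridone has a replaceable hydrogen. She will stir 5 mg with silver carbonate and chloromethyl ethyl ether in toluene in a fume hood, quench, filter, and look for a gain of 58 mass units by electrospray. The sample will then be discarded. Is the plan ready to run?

Her substrate has two reactive atoms, and her conditions come from a rule established with a different class of partner. Such rules can fail when the partner reacts by another pathway. That is probably why silver, which directs ordinary alkyl halides to oxygen, can send this chloromethyl ether entirely to nitrogen. A chemist preparing for lithiation would use diisopropylethylamine in DMF instead, since the N-isomer can form a coloured anion yet fail to add to a ketone.

The reversal does harm, however, only if something depends on where the group sits. This student may well make the N-isomer, but either product replaces one hydrogen and gains 58 units, and nothing is carried forward. She should run the experiment as written and read the mass.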